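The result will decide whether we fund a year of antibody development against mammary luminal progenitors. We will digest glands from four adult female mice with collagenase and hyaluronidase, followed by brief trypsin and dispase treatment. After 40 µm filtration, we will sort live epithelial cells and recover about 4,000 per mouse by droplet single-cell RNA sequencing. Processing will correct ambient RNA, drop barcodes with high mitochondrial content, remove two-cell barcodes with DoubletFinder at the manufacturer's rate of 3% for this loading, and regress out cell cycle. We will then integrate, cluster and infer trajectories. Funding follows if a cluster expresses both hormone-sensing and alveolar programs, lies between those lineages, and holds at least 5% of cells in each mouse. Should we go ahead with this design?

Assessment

What we will actually count is barcodes carrying transcripts from both programs, and each must represent one cell before it can suggest a progenitor. Free RNA from broken alveolar cells could add milk transcripts to hormone-sensing cells, but that contamination is spread thinly across droplets, and ambient correction should handle most of it. Damaged or dividing cells could also cluster across lineages, though the mitochondrial filter and cell cycle regression make those less convincing sources of a false result.

Two cells in one droplet would give us both programs at full strength. The manufacturer's 3% describes separate cells meeting by chance, and does not include cells that never came apart. Hormone-sensing and alveolar cells are neighbours in the luminal layer, joined by tight junctions and desmosomes, and brief trypsin treatment may leave some pairs intact. Sorting can reduce these, but even singlet gating lets some compact pairs through.

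DoubletFinder removes roughly the number we tell it to expect, so it would discard about 120 of 4,000 barcodes. Our funding threshold is about 200. If, for illustration, 8% of barcodes were attached mixed pairs, we would begin with 320 and retain 200 even if every removal were spent on them. We do not know the true fraction, but nothing in the design measures it.

Would the other criteria protect us? A summed profile naturally falls between its two parents, and trajectory inference would readily draw a path through it. All four mice undergo the same digestion, so the artifact could recur in each. Attached pairs could therefore satisfy all three conditions together.

We should not let this design release the money on its own, since a false progenitor cluster is a credible risk, though far from certain. We should run the sequencing and make funding conditional on finding both sets of transcripts within individual cells in intact gland sections, using multiplex RNA hybridization with membrane and nuclear staining, at a frequency compatible with the cluster.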